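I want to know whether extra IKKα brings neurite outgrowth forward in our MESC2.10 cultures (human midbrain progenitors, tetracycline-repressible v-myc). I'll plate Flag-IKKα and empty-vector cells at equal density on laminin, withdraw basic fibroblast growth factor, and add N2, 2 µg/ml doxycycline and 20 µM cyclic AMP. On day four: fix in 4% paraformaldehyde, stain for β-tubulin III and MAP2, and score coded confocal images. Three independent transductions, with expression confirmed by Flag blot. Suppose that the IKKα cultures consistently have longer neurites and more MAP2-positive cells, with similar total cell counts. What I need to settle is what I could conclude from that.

The detail that stands out is v-myc, which keeps these progenitors cycling and opposes differentiation. Could the IKKα response be a peculiarity of an immortalised line? Doxycycline represses v-myc during the assay, and both groups share the same immortalisation history and medium, so that background does not itself explain a difference between them. It would matter if I were claiming the same response in primary progenitors, but my question is about our MESC2.10 cultures, and those are what I am testing.

The comparison answers that question well. Empty vector controls for transduction, three independent transductions make an integration accident unlikely, and coded images protect against scoring bias. Similar cell counts argue against crowding or a large survival difference as the explanation.

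I could conclude that extra IKKα promotes neurite outgrowth and neuronal differentiation in MESC2.10 cells, putting them ahead of controls by day four. I will report neurite length and the MAP2-positive fraction, with each transduction as one replicate.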